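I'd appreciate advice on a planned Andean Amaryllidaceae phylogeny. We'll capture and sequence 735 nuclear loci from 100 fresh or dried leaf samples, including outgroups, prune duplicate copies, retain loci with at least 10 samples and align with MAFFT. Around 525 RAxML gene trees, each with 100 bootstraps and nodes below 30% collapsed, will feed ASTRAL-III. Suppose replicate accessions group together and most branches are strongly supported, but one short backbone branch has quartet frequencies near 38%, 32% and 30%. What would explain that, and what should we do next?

Under incomplete lineage sorting, a short branch gives one modestly favoured resolution and two equally frequent alternatives. A leading frequency of 38% implies roughly 0.07 coalescent units. Even with all 525 genes informative, each frequency carries a sampling error of roughly two percentage points, so 32% and 30% show no asymmetry suggesting introgression.

Dried samples may recover fewer loci than fresh ones, leaving species placed by different gene sets. However, ASTRAL scores only the quartets present in each gene, so absence mainly costs precision. Bias would require recovery to favour loci with a particular history, whereas leaf degradation should be largely indifferent to genealogy. Coherent replicates and strong support elsewhere also argue against serious distortion.

Gene-tree error matters more, since collapsing below 30% leaves some wrong nodes. It generally flattens the frequencies, making a short branch look shorter still.

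The likeliest explanation is rapid divergence with extensive incomplete lineage sorting, plus some estimation noise. The next step is to check how many genes inform that branch, run ASTRAL's polytomy test, and report the quartet frequencies with the local posterior probability. The patchy loci can stay, and the branch should be shown as unresolved if a polytomy cannot be rejected.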